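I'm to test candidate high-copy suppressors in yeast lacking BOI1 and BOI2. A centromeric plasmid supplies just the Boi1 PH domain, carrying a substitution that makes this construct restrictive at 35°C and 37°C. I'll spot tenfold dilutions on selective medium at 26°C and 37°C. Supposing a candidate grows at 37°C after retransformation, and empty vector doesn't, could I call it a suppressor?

I'm crediting a gene for growth under stress, and stress can itself induce responses that cover a defect. To mislead me, that compensation would have to let the mutant grow unaided at my test temperature.

Several full-length boi1 mutants do just that. They fail at 35°C but recover at 37°C, possibly through increased PI(4,5)P2, so their suppressors must be selected at 35°C.

My construct, however, is the isolated domain, and it stays restrictive at 37°C. Growth that depends on the candidate plasmid would therefore be suppression of this construct. I'll spot at 26°C and 37°C as planned and score against empty vector after two days.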